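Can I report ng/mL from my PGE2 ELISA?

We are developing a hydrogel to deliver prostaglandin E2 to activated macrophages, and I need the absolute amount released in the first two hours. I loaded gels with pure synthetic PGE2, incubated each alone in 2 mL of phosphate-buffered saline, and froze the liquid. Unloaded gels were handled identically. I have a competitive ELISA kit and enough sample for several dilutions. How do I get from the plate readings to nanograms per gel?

Your kit is suitable, and the ordinary standard curve calculation will do.

The time to doubt an absolute PGE2 ELISA value is when the sample comes from cells such as activated macrophages. They release PGD2, thromboxane and other cyclooxygenase products, which the antibody probably counts to some degree. Readings can then exceed those from liquid chromatography with tandem mass spectrometry (LC-MS/MS). Your gels sat alone in saline and contained only synthetic PGE2, so nothing was there to make that mixture.

Proceed as follows.

1. Thaw the samples on ice and prepare two or three dilutions in assay buffer.
2. Make up the standards with the same proportion of saline as the samples.
3. Plate everything in duplicate, including the kit's control wells, liquid from unloaded gels, and some of that liquid spiked with known PGE2. The last two check for interference from the gel material.
4. Incubate, wash and develop as the manufacturer directs, then fit a four-parameter logistic curve. Less color means more PGE2 in a competitive assay.
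5. Interpolate the wells within the working range and multiply by their dilution factors. Confirm that the dilutions agree.
6. Multiply the concentration in ng/mL by 2 mL to obtain nanograms released per gel. For molar units, use 2.84 nM per ng/mL.

Report the mean and spread across independent gels as PGE2, with no correction factor.

Revisit the choice of assay if you later sample medium from gels cultured with the macrophages. Reports of overestimation vary between laboratories, so at that stage you would check a few split samples against LC-MS/MS with a deuterated internal standard. The tubes you have now can go straight onto the plate.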